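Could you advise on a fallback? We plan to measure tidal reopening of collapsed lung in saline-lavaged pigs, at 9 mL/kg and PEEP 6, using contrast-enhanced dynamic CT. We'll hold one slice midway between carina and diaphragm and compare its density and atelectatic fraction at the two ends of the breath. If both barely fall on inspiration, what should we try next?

I'd first ask whether you are comparing a piece of tissue with itself. Where a specimen varies from place to place, sampling a slightly different place adds a difference of its own. Blood-separating strips show how little distance it takes: for unknown reasons, plasma right beside the red cells yields much more protein than plasma a few millimetres along.

In your pigs, inspiration moves the sampling place by pushing lung caudally through the plane. Basal collapse suggests that the replacement tissue should be better aerated, but only the nearest few millimetres count, and there density can increase towards the hila by about 3 HU/mm. Denser arrivals offset the fall, so you might dismiss reopening that really occurs.

Not every lab finds this, so test it before changing the injury or pressures. Collect three contiguous slices simultaneously, without breath holds, and remove large vessels and bronchi consistently. Fit the inspiratory density gradient, then obtain caudal displacement from registered volume scans, checking ventral, middle and dorsal bands separately. After lavage, the middle moves most. With 3 HU/mm and 4 mm, an observed −20 HU becomes an estimated −32 HU. That unvalidated correction applies to density, so if the gradient is confirmed, simply report any fall in atelectasis as probably conservative.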